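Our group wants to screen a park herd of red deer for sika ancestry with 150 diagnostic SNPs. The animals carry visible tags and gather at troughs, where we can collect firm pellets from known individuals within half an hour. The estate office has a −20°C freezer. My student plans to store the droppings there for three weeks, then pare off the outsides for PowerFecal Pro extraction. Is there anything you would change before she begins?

I would move the recovery of deer cells to the moment of collection. She is right that they sit on the outside, but paring a frozen pellet can leave more than half a panel blank, however fresh the dropping was. With so few markers left, a small sika contribution could escape notice.

Give her wide tubes containing 800 µL of CD1 lysis buffer. At the trough, she should drop in one pellet and shake it so that every side is washed and nothing crumbles. The agitation is essential, as standing in buffer helps little. She then discards the pellet, chills the liquid and freezes it at −20°C as soon as she can. It should travel frozen and go directly into the kit's first step within a month.

Support for this comes from koalas, so try it on a few deer first. Use repeat pellets to choose a standard shaking time and force, score the fraction of the 150 loci left uncalled, and confirm that replicate genotypes agree. Soft, clumped droppings would need their own check.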